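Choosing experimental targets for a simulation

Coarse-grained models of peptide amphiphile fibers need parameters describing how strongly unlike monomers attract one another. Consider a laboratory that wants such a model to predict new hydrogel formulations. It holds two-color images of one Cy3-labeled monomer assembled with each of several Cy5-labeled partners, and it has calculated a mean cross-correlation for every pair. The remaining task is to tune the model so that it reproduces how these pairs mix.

The conventional procedure adjusts attractions until simulated correlations match measured ones, which risks building dye effects into every later prediction. Opposite Cy3/Cy5 assignments can yield different means and distributions even with light labeling remote from the β-sheet segment. The evidence is too limited to supply a correction factor.

Before fitting, image every pair with its labels transposed. Discard the correlations as targets if the order changes or the shifts resemble the differences between pairs. Their average may still be biased.

Obtain the target order from unlabeled assemblies at their circular dichroism plateau near 220 nm. Across compositions at one total concentration, subtract the mole-fraction-weighted pure signals from each mixture's signal. Residuals beyond replicate error suggest mixing, although similar pure signals make a null result uninformative. Then dilute equimolar and pure fibers 100-fold into D2O, verify their survival, and monitor each monomer's deuteration by mass spectrometry over minutes to days. Convergence between partners supports mixing.

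Require the model to reproduce the qualitative order on which these measurements agree. Neither provides a block length to fit.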